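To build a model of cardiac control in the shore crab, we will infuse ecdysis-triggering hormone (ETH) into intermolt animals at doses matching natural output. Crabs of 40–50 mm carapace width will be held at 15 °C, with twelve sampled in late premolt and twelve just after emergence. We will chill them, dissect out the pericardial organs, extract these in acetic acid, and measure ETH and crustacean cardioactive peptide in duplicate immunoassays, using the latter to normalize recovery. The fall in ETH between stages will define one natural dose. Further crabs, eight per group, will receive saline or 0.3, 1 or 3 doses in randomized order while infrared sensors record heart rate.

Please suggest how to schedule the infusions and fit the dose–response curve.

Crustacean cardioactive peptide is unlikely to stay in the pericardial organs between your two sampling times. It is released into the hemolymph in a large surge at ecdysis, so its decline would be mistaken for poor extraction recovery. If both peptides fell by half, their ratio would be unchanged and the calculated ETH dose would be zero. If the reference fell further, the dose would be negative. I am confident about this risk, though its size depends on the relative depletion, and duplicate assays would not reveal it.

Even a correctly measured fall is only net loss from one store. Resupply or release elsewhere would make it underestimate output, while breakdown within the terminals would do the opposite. We should also ask whether hormone could go missing before extraction begins, since no correction made in the tube would restore it. Experimental evidence from shore crabs, though limited, supplies an answer that principles could not. Their ETH lies mainly on the anterior and posterior bars of the organs, and those pieces are easily left behind, especially in the delicate tissue of molting animals. The cardioactive peptide is spread throughout, so it gives little warning. Incomplete dissection alone can resemble almost total release, as comparing whole and trimmed organs from one stage would show.

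Drop the organ difference as your unit. Measure hemolymph ETH at short intervals through ecdysis, checking that the signal co-elutes with synthetic peptide, and call one dose the infusion that matches that peak in pilot intermolt crabs. Give each experimental crab one treatment in randomized blocks, with 30 minutes of baseline, an infusion lasting as long as the natural surge, and two hours of recording. Model heart rate on dose, baseline and block, without claiming an EC50.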